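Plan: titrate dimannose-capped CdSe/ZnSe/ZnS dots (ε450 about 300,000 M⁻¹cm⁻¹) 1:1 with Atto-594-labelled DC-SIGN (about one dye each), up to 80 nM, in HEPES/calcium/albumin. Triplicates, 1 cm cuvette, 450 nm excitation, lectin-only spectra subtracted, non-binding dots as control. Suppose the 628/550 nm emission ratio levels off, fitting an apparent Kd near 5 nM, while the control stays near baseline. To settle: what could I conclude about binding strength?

Let's start with what raises the ratio. We excite the dots at 450 nm, and dye within several nanometres accepts their energy, lowering emission at 550 nm and raising it at 628 nm. If nothing bound, both partners would get brighter together as concentration rose, and the corrected ratio would stay near baseline. Direct dye excitation is removed by our lectin-only subtraction, and free molecules at 80 nM are hundreds of nanometres apart, too far for transfer.

Could absorption in the cuvette manufacture a plateau? At the top concentration, the dots give an absorbance of 300,000 × 80 × 10⁻⁹, or 0.024. That costs roughly 3% of the excitation at the centre and cancels in the ratio. The dye's peak absorbance is only about 0.01, so reabsorption is negligible too. The flat control supports this and argues against nonspecific sticking.

Could we simply be running out of free lectin, so that the curve reports stoichiometry? Because we raise both partners together, extremely tight binding would give a high, nearly constant ratio throughout. A rise followed by levelling means that the complex really dissociates on dilution. We do need to allow for depletion: in a simple 1:1 model, half is bound when each total concentration is twice Kd, so a Hill midpoint and a mass-balance Kd differ by about twofold.

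We can therefore conclude that DC-SIGN binds these dots tightly and in a sugar-dependent way, with an apparent Kd of about 5 nM in this buffer. That describes the multivalent interaction between tetrameric lectin and the coated dot, while individual dimannose contacts are much weaker.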